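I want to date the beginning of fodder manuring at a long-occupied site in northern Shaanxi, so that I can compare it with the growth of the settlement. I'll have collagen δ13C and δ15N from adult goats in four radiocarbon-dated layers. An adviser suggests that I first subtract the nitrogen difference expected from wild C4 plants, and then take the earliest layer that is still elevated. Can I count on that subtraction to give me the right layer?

You can count on it to show whether wild forage is enough to explain each rise, provided the offset is local and the goats share a baseline. It cannot prove manuring, so it will give you a candidate layer.

Do make the subtraction. In semi-arid northern China, wild annual C4 herbs have leaf δ15N about 2‰ above that of biennial and perennial C3 herbs on average. A shift toward weedy grazing could therefore raise both isotopes and give you too early a date.

First, establish the offset near your site. This matters most, because labs' results conflict, with C3 plants sometimes on top, and species differ greatly. Use existing data or new collections to compare δ15N and nitrogen concentration in C3 and C4 forage growing together at several unmanured places. Plants from separate places may differ more through their baselines than through plant type. Define D as C4 minus C3, weighted by each species' probable contribution to the goats' nitrogen.

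Second, estimate the C4 fraction, f, for every layer from δ13C. Where the C4 and C3 nitrogen concentrations, N4 and N3, are unequal, substitute f × N4 / (f × N4 + (1 − f) × N3).

Third, using the oldest layer as the reference, predict each later layer's change as D × (f_layer − f_oldest). Retain a negative sign if you find one. If D is tightly around zero, no correction is needed. If you cannot pin it down, try positive, zero and negative values and report whether the date moves.

Fourth, subtract each prediction from the observed δ15N change, including the uncertainty in D, the diets and the layer means.

If no residual is distinguishable from zero, give no onset date, since wild forage suffices even though crops remain possible. Otherwise, take the earliest clearly positive layer as your candidate, and test it against baseline change, dung-enriched pasture and physiological effects before linking it to settlement growth.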